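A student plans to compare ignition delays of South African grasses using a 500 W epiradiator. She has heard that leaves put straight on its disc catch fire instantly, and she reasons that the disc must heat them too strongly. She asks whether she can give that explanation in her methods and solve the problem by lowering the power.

**1. What can she report?** Grass lights as soon as it meets that disc, leaving no interval to compare. She should describe this as informal observation.

**2. Can she state her explanation?** She can call it likely, but it is unproven. Contact with hot silica might itself trigger the flame, so she cannot count on lower power.

**3. What should she do?** She should keep 500 W and film 0.2 g samples on 2-mm wire mesh, 1 cm up, at 370–400 °C. This yields about one to four seconds and distinguishes species, so she should build her comparison on it.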